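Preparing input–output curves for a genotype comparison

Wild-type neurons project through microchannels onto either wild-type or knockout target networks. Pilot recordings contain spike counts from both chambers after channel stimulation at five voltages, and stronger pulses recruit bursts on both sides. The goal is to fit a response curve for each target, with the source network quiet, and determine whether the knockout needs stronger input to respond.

Quiet the source with CPP and CNQX, 50 µM each, before collecting the curves. The comparison assumes that pulses still excite the axons, and these glutamate antagonists preserve that ability. Tetrodotoxin in the source can eliminate most evoked responses even against a counterflow, probably by entering the channels. That could flatten both curves or make variable seepage resemble a genotype effect, while spontaneous target activity looks healthy.

For each device, record an untreated voltage series and a sham exchange. Apply the antagonists with the target's medium standing about 2 mm higher, allow 20 minutes, and rerun the series. Count spikes per electrode from 10 to 300 ms after each pulse.

Fit counts against voltage only after confirming that source bursts are gone and target responses remain, since the approach has had little testing across devices. Investigate antagonist leakage if the target weakens, and check the source for residual spikes. Interpret any genotype difference as a network effect, because the counts include recurrent activity.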